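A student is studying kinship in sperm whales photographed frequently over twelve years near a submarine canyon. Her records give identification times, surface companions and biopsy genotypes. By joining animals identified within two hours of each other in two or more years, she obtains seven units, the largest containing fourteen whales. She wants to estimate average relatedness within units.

Most people would first check whether the largest unit hangs on one bridging link, and accept it otherwise.

Question 1: Why is that insufficient?

Answer: Links are gained but never lost. Over twelve years, converging units or matrilines that often travel separately can collect many cross-links. Lumping distinct families tends to lower estimated within-unit relatedness.

Question 2: What should she examine instead?

Answer: She should build a network for each unit in each well-sampled year. A pair's weight is twice its days in a shared cluster, divided by the sum of both whales' days identified. Eigenvector-based modularity exceeding about 0.3 points to subsets, whose days together and apart she should count annually. Sparse years cannot establish cohesion.

Question 3: Suppose two subsets start apart and steadily become almost inseparable. How should she list them?

Answer: She should list two units and record the merger's timing. Had their association simply risen and fallen, she would list one with labelled modules. This distinction rests on few cases and has no tested threshold, so she should calculate relatedness both ways.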